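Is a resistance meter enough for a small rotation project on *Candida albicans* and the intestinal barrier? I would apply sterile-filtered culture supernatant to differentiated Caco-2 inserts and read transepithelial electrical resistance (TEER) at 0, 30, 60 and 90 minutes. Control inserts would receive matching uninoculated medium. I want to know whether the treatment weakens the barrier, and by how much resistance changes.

Yes, TEER suits this experiment. It becomes misleading when live yeast are sitting on Caco-2 cells, because resistance then rises for about six hours even if junctions are opening. Those experiments need tracer flux along with junction stains or blots. Your filtration removes the yeast, and over a 90-minute exposure to *C. albicans* supernatant, TEER falls as ZO-1 is disrupted. You can read a decline in the ordinary way.

Warm the supernatant and control medium to the same temperature, keep the volumes equal, and place the electrodes consistently. Subtract the resistance of a cell-free insert from each reading and multiply by the membrane area. Then express each insert's values as a percentage of its own starting value, and repeat with independently prepared batches of supernatant.

Run the four time points as you have planned, and report a fall relative to the medium controls as weakening of the barrier.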